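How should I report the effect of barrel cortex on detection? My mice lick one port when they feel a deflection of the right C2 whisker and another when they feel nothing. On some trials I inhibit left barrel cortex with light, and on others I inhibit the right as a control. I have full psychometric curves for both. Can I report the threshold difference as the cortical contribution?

Best answer: That difference may greatly overstate it. Inhibiting one hemisphere can itself bias reports, toward "no" when contralateral to the whisker and toward "yes" when ipsilateral, so your subtraction adds two biases together.

Interleave left, right and simultaneous bilateral inhibition with equal light per site, include zero-amplitude trials, and compare each condition with laser-off. If false alarms shift in opposite directions unilaterally and return to baseline bilaterally, report the remaining bilateral sensitivity loss, which may be much smaller. Results across labs are mixed, so verify that cancellation in your mice.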